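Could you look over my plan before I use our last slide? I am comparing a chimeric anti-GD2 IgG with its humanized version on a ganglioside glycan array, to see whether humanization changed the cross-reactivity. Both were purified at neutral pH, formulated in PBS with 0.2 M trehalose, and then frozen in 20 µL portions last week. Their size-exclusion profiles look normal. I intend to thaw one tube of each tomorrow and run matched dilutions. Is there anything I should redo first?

Go ahead with the tubes you have. False, selective-looking array binding is a concern when IgG is frozen without a stabilizer, even if its size-exclusion profile is normal. Yours had 0.2 M trehalose before freezing and will be thawed only once, so that protection is already in place. Thaw the tubes in water, run both dilution series on the same slide with your usual controls, and subtract background. Compare GD2 with the related gangliosides at unsaturated signal levels, and confirm any difference by an independent assay, as you normally would.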